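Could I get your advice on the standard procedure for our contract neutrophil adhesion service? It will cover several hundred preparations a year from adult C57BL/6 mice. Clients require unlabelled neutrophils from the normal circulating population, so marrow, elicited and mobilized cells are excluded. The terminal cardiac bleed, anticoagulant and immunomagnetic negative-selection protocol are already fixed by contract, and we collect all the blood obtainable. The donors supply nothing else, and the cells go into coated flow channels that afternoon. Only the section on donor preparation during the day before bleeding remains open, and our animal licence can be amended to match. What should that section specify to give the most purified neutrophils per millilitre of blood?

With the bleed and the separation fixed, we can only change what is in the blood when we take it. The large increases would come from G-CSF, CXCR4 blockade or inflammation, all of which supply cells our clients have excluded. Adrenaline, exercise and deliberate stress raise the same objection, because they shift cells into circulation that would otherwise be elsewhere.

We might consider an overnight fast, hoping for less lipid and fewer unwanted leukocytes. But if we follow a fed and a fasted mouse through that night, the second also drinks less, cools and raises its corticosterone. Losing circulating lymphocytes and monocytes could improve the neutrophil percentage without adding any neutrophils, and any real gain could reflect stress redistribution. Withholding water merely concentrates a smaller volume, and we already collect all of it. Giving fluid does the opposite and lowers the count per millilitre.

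Our donors supply nothing else, though, so we are free to remove a blood component if it gets in the way. Does anything stop a neutrophil already in the sample from coming through the separation? If we follow a free neutrophil and one coated with platelets, the first should pass, while the second may be caught in an aggregate or drawn off with unwanted material. Taking platelets out of the donor could spare that cell without calling on the marrow.

We could not work out from this how many cells are at stake. It is an empirical matter that mouse neutrophils often carry platelets, and that prior depletion can give something over twice the yield with no apparent change in later assays. The basis for that estimate is narrow, and a handful of parallel preparations would show whether it holds for us.

Let's amend the licence and specify a platelet-depleting anti-GPIbα antibody, about 2 µg/g intravenously, the day before bleeding. A smaller gain or altered adhesion remains a risk, so we should check both once against isotype-treated donors before supplying clients.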